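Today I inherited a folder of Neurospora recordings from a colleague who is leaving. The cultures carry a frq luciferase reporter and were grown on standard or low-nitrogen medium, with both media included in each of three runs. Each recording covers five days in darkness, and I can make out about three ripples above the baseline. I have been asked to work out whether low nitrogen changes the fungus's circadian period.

Three ripples give me just two intervals, so one displaced landmark carries a lot of weight. A final trough arriving two hours late adds an hour to the trough-based period, while the peaks might not move at all. If the medium reshapes the ripples, I could get a convincing p-value in either direction depending on what I measure.

So I need five answers for each culture, all from the same detrended, smoothed stretch. I'll fit A·exp(−kt)·cos(2πt/τ + φ) for τ, then work out the mean spacing of maxima, minima, upward crossings of the mean and downward crossings. Merging them would erase the disagreement I'm looking for. Each gets its own comparison between media, with 10,000 label shuffles within runs and a Bonferroni adjustment.

If all five lean one way, I'll report that with the range. If any two are significant in opposite directions, I'll write that the effect is unresolved, since I have no grounds for picking a winner. I don't know whether this fungus is prone to the problem, so I'll also ask for longer recordings.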